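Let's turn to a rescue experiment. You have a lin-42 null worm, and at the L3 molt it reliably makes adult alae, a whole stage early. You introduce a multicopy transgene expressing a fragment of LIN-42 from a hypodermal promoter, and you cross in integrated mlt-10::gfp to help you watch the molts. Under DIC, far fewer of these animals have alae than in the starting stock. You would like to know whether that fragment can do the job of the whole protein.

A multicopy hypodermal reporter can take away precocious alae all by itself. Put mlt-10::gfp into a lin-42 null and you should expect most animals to lose them. With scm::gfp, nearly all do. So your apparent rescue could occur even if the fragment did nothing.

What do you do? Set up the null alone, the null with the reporter, and the null with the fragment but no reporter. Add a promoter-only array as a fourth strain, since your rescue construct is multicopy too. Hatch them sparsely on food, because starvation also suppresses, and plate over four times what you need to cover larval arrest. At a verified L3 molt, sort at least 20 of each into absent, partial and complete alae. Use Fisher's exact test on any alae and on complete alae. Believe the rescue only if it survives without the reporter and exceeds the effect of the promoter alone.

Perhaps the extra promoter copies soak up a necessary factor, but that is untested, and the evidence covers just one allele and one phenotype. The elt-5 mCherry reporter is also hypodermal and appears harmless, so you have to test the particular reporter you use.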